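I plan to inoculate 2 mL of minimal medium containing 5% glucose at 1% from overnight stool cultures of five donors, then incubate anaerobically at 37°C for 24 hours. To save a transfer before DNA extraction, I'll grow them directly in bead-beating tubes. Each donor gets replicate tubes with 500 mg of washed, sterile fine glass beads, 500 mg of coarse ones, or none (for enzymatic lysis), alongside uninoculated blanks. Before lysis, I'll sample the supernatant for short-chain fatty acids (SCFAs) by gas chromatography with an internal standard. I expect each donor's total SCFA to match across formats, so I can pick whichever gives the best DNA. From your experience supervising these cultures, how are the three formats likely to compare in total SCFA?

I have no supervisory experience to draw on, but the plan can be weighed on its chemistry. Donor variation is handled by comparing within donors, and the internal standard covers analytical variation. The beads add only about 0.2 mL of solid and do not dilute the liquid, while clean glass should adsorb very little SCFA. Sampling before lysis excludes extraction effects.

The remaining assumption is that the beads are inert. That is reasonable for a few minutes of bead beating, but here they spend a day in an acidifying culture. Glucose at 5% is about 280 mM, far more than a typical minimal medium can buffer once fermented. Production will probably be limited by falling pH, so anything that neutralises acid or shelters cells can raise the total.

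Lysis beads are commonly soda-lime glass, which exchanges sodium and calcium for protons. Washing removes surface residue but does not end that exchange. Assuming diameters of 0.1 and 1 mm, the fine beads offer about 120 cm² per tube and the coarse about 12 cm². Leaching just 10 to 20 nm from the fine beads would neutralise roughly 1 to 3 mM of acid overall, with a much stronger effect inside the bed, where cells settle. The same surface supports attached growth, which could change which organisms dominate. Uninoculated blanks would miss both effects, since they neither ferment nor acidify.

I therefore expect total SCFA to be highest with fine beads, with coarse beads closer to, and probably slightly above, the bead-free tubes. Results on this particle effect differ between laboratories, so the size of any gap is uncertain and may vary by donor, but the formats cannot be assumed interchangeable.

I recommend growing all cultures without beads, sampling the supernatant, and only then adding beads to the same tubes, which still saves the transfer.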